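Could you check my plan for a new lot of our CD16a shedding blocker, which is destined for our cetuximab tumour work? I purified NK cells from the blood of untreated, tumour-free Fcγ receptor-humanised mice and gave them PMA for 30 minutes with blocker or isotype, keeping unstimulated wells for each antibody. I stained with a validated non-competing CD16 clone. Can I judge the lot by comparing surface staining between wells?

Yes, compare the wells directly. Surface CD16a can mislead in cells taken from treated tumours, where prolonged receptor engagement and local cytokines may lower it despite blocked cleavage. Your cells came from tumour-free animals and received a brief PMA pulse, so their loss of CD16a is dominated by shedding.

Gate live NK cells without using CD16. For each antibody, divide the CD16a-positive percentage after PMA by its unstimulated value. Confirm that this ratio falls with isotype. If it stays substantially higher with the blocker, read that as inhibition of shedding.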